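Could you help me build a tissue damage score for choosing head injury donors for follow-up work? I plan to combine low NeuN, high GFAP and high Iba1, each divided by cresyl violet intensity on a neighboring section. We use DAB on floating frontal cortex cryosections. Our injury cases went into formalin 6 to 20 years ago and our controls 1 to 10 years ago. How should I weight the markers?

Leave the weights until the inputs are trustworthy. Long fixation can lower NeuN and raise GFAP, imitating damage, while lowering Iba1 and hiding a microglial response.

First, look up your NeuN catalog number. Rabbit Abcam ab177487 performs well around one year but can miss nearly every neuron from five onward, which covers all your cases. Try mouse ab104224 at 1:5,000 with citrate heat retrieval, as it can still work at twenty years. Being monoclonal guarantees nothing, since both are. Accept an antibody only once it stains your earliest and latest controls and your oldest case. Compare two candidates for each unvalidated glial marker.

Second, drop the cresyl violet denominator. It fades too, so use it just to establish that neurons are there.

Third, standardize development and imaging, and average fields within donors. For each marker, fit intensity against injury status and fixation years, then remove that marker's fixation term before scoring. Check the outcome in your six-to-ten-year overlap.

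Findings are mixed across labs, especially for GFAP, so inspect the trends in your own controls.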